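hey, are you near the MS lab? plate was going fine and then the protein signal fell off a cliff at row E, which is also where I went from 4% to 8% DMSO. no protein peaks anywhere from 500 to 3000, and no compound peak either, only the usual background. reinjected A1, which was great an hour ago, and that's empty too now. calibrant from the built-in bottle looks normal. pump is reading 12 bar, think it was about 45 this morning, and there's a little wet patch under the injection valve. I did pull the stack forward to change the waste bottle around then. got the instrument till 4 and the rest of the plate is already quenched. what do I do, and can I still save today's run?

It sounds like a leak at the injection valve, probably a fitting pulled loose when you moved the stack, and today's run is very likely saveable. The low pressure, wet patch and empty A1 all suggest that sample isn't reaching the source, while the normal calibrant says the MS is fine. The DMSO change wouldn't explain the pressure or the puddle.

Pause the queue now so you don't lose more sample, stop the pump, and seal and chill the plate. With gloves on, dry around the valve, then run the pump briefly and touch a tissue to each fitting, including the loop. Stop the flow, loosen the wet one, push the tubing fully home and retighten it, going only finger-tight for PEEK. If the tube is kinked or split, replace it with the same bore and a new fitting. Check the line to the source too, and leave some slack.

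Restart at your usual flow and look for a steady 45 bar or so, with everything dry for five minutes in both valve positions. If it's dry but still low, check the solvent inlets are submerged and purge the pump. If it leaks from the valve body, suspect the rotor seal and get whoever looks after the instrument.

Once pressure is back, run a blank and A1. If A1 matches this morning, restart from the last few wells of row D, since the leak may have begun earlier, and check there's enough left in the wells already injected. Watch the first row E result, because 8% DMSO can weaken the signal or shift the charge states, and compare those wells with a control at 8% if you have one.

If time is tight, run controls and one replicate of everything first. If it isn't fixed within half an hour, ask for another slot. Quenched samples usually keep overnight sealed at 4 °C, and rerunning a few early wells will show whether yours did.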